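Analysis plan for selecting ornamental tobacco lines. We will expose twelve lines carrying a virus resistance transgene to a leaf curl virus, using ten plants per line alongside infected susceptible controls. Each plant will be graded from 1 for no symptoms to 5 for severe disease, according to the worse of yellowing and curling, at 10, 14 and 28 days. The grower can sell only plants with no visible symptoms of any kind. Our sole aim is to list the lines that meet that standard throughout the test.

We will apply the combined grade as planned and pass a plant only if it scores 1 on all three dates. Either yellowing or curling will disqualify it.

A combined grade causes trouble when the question is whether a gene confers any resistance. In that setting, a persistent symptom can conceal relief of the other, and a useful gene may be rejected. Here the question is whether a plant is free of visible symptoms. A green plant with curled leaves is unsaleable, as is a yellow plant with flat ones. The worse of the two grades equals 1 exactly when both symptoms are absent, so the single number expresses the grower's requirement in full.

For each plant, we will take the highest grade recorded over the three dates. For each line, we will report how many of its ten plants stayed at 1, with the susceptible controls shown alongside. Lines in which all ten plants remain at 1 through day 28 will go on the grower's list.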